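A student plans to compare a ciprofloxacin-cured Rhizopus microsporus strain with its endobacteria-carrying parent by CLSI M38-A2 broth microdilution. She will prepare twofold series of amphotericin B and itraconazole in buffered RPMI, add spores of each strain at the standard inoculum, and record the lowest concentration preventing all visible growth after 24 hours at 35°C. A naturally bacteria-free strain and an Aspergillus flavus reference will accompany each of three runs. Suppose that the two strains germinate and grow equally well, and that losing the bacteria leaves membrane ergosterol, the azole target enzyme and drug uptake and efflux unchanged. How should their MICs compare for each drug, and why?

I'll start with what sets each MIC. Amphotericin B binds membrane ergosterol, while itraconazole inhibits the sterol 14α-demethylase needed to make it. With ergosterol, enzyme, transport and growth unchanged, both strains present the same targets to the same drug exposure and should reach the visible endpoint together.

Could the bacteria protect the parent some other way, perhaps by altering stress responses? They would have to shift the MIC about fourfold to stand out from ordinary dilution variability. I see no good reason to expect that, and the bacteria lack the ergosterol that would let them soak up amphotericin B.

My practical concern is the inoculum. Cured host strains of this fungus commonly stop sporulating under routine culture conditions. The assumption of equal germination implies that she has spores, but she should establish this early and confirm that they are bacteria-free. A low yield is harmless once counts are matched. If she gets none, she needs conditions that induce sporulation, because hyphal fragments would not be a comparable inoculum.

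Given those spores, I expect the cured strain and its parent to have the same MIC for each drug, usually within one twofold dilution and with no consistent direction across runs, because curing has changed nothing that governs either drug's action. The two drugs need not share a value, and the naturally bacteria-free strain may differ through its own genetic background. Twenty-four hours suits Rhizopus, while the Aspergillus reference should be read at the time specified for its range, normally 48 hours.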